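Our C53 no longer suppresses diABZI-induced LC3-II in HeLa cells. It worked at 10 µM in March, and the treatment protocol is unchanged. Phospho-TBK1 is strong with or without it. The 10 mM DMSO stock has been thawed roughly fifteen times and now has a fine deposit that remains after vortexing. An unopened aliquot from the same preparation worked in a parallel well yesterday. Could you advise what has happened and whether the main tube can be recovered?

Your C53 has most likely precipitated as the DMSO absorbed water during repeated opening, lowering the delivered dose. Degradation is also possible. Either way, the working aliquot places the fault in the main tube. Strong phospho-TBK1 is expected, since C53 spares that signalling.

I'd discard the tube, but if material is scarce, try this.

1. Warm it, sealed, to 37 °C for ten minutes and bath sonicate for five.
2. Spin it, and abandon it if a pellet remains.
3. If clear, compare it with the good aliquot at 1, 3 and 10 µM, keeping it only if LC3-II suppression matches.

Make replacement stock in anhydrous DMSO, freeze single-use aliquots at −80 °C and warm them before opening. Repeat recent experiments that lacked evidence of C53 activity.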